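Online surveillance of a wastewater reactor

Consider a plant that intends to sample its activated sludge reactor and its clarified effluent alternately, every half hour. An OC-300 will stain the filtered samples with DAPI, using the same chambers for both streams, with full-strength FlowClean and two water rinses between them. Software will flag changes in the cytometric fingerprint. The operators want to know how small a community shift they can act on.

The cleaner and both streams all pass through the chambers where staining takes place. Each measurement can therefore be affected by the last wash and by the last sample.

Full-strength cleaner is a poor default. On this instrument, neat or 10% FlowClean slightly alters the DAPI fingerprint of live Kocuria rhizophila, and two rinses do not prevent it. My own view is that protease in lingering droplets is responsible. Neat cleaner also removes some species no better than water, though it works well on others. A 1% solution cleans about as effectively as 10% and leaves the fingerprint unchanged.

Sludge need not behave like a pure culture, so establish the wash before collecting a baseline.

1. Add 5 mL FlowClean to 495 mL ultrapure water.
2. Divide one well-mixed, filtered reactor sample into portions, so that every wash is judged on the same material.
3. Measure a water blank to obtain the background cell concentration.
4. Run a few alternating sample and blank pairs with water washing, then with 1%, then with full-strength cleaner. After every measurement, wash all ports, chambers and syringes, and rinse that path twice with ultrapure water.
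5. Calculate carryover as (blank concentration − background)/preceding sample concentration.
6. Compare the fingerprints under each cleaner with those under water alone.

Even the 1% wash leaves roughly 1–4% carryover with pure cultures on this sampler. That matters greatly when a dilute stream follows a dense one. If a population is a hundred times more concentrated in the preceding sample, its transferred cells can equal or outnumber those that belong in the effluent.

The plant should adopt 1% if it preserves the sludge fingerprint and cleans about as well as the best wash, and should flag an emerging population only when it clearly exceeds the measured carryover from the previous sample.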